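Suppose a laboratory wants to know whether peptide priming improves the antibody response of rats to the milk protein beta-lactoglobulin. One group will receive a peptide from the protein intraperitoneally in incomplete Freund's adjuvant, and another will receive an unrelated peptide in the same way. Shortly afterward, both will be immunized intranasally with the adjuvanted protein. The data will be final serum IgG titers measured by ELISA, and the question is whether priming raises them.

A comparison of these two groups measures a gain only if the unrelated peptide leaves the response alone. In mice, at least one unrelated priming peptide lowers IgG titers against a subsequent intranasal protein about threefold, although the priming adjuvant alone does not. Beside such a control, a test peptide that changes nothing appears to raise the titer. The effect is established for one peptide, one viral glycoprotein and one regimen in female BALB/c mice, so an experiment in rats needs its own check.

1. Add a group primed with adjuvant and no peptide. This is the essential baseline. Add a buffer-only group as well, to measure the effect of the adjuvant itself.

2. Take all four groups through identical protein immunizations to the final bleed. Neither a homology search nor an early pilot can replace this step, because neither shows that a control is inert.

3. Analyze the final log titers by ANOVA. Obtain a confidence interval for each peptide group's difference from adjuvant alone.

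4. Examine the control first. If it is lower, report the suppression and judge the milk protein peptide against adjuvant alone. If it matches within a narrow interval, it is adequate for this readout and regimen. If the interval is inconclusive, more rats are needed.

5. Measure antibodies to both peptides in the final sera. A peptide from the protein can elicit antibodies to itself while the whole-protein titer stays unchanged. Antibodies to the control would not identify the cause of a drop, which remains unknown.

Do not adjust the rat titers by a factor of three, since this control may behave quite differently. With only the two original groups, any difference could be reported only as a difference. Run all four, and conclude that priming raised the titer only if the test group exceeds both the adjuvant-only and unrelated peptide groups.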